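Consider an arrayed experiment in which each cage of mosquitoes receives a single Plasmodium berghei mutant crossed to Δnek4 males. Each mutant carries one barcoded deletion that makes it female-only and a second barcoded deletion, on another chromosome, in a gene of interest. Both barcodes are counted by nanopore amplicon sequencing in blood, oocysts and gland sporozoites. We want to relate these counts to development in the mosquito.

Every mutant female brings the two barcodes into the zygote in equal numbers. With background count B and target count T, neutral inheritance therefore gives S = B/(B + T) = 1/2. Failed fertilization or loss of whole oocysts removes both equally, leaving S unchanged.

Meiosis then separates them. Unlinked loci yield four equally frequent products: both barcodes, background only, target only and neither. Give background carriers relative success v, and assume a neutral target. B is proportional to 2v and T to 1 + v, so

S = 2v/(1 + 3v).

For illustration, v = 0.5 gives 40%. Blood is sampled before meiosis, so checking blood alone cannot reveal this cost.

Calculate S for every replicate at both mosquito stages, including a neutral-target cross. Change the female line if S falls or scatters beyond the blood values. Expect that behavior from Δmap2, possibly because sporozoites develop poorly, and begin with Δhap2. The sparse evidence supports a direction but no particular v, so pilot your own line through to glands.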